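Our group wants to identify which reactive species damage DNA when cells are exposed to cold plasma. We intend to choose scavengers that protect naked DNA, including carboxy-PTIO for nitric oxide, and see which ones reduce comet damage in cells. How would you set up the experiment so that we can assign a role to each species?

Give every scavenger its own unexposed control, because a compound that protects naked DNA can damage cells and spoil your comparison. Carboxy-PTIO from a distilled-water stock can produce about 60% comet damage in embedded human lymphocytes regardless of plasma. Other labs find it harmless or protective in other systems, so test yours. Run buffer, vehicle and scavenger without exposure, plus a positive control, matching cells, dose, embedding and incubation. Inspect the raw scores. Where scavenger alone is clean, interpret protection as usual. Where that control is high or missing, list the species' role in cells as undetermined.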